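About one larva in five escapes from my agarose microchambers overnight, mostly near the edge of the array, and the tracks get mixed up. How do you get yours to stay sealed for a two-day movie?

Escapes at the edge most likely mean the agarose is drying and lifting off the coverslip. Leave a few millimeters of margin around the array, surround the slab with low-melting agarose, and seal the dish with Parafilm, with damp tissue inside. Keep the lid slightly warmer than the sample to stop condensation drawing water out.

The other usual cause is liquid or bacteria between chambers. Load sparingly, let the surface just lose its shine, and lower the coverslip once without sliding. If larvae burrow, try 5% agarose.

Check a trial array after loading and again next morning. Gaps from the start point to loading, while later ones point to drying. If the edges still leak, load only the inner chambers, and discard tracks from any chamber that gains or loses a worm.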